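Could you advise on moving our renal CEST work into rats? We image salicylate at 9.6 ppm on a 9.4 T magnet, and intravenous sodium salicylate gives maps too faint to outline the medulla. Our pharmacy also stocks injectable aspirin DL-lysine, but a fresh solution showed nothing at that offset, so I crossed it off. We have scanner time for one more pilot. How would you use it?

The compound you crossed off becomes salicylate within minutes of entering blood. Such quick hydrolysis lets delivery outweigh activation, so a precursor can outperform the molecule you detect. Spend your pilot comparing fresh aspirin DL-lysine with sodium salicylate at equal molar doses that rats tolerate. Scan for 60–70 minutes, calculate 1 − Mz(+9.6 ppm)/M0 from saturated and unsaturated images, and subtract baseline. In mouse kidneys, limited evidence suggests roughly triple the contrast, peaking at 30–40 minutes. That gain is unestablished in rats, so choose from your own curves.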